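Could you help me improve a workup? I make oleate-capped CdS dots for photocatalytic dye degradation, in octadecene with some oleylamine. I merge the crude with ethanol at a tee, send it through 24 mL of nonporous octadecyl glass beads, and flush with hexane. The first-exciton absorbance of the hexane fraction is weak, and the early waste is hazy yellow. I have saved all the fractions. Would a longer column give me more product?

Hazy waste and a weak product are what you get when dots agglomerate and ride through the bed. Beads retain dots by way of an oil layer, and ethanol thins that layer while forming particles with little adhesion of their own. Change the solvent at the tee to methanol before buying more column.

Plain CdS is untested, so begin by swirling crude, methanol and spare beads together. Look for color and fluorescence on the glass, which show that the separate oil phase is wetting it.

If so, determine how much solvent carries out 99.5% of an injected dye's total signal. Prime the bed with methanol and deliver 2 mL of crude with methanol, staying at or below 10 mL/min. Leave the last quarter of the bed free of color. Rinse with methanol at twice the dye volume. Ethanol now becomes useful for pulling out more oil and ligand, but allow only half the dye volume, or less if yellow reaches the outlet. Strip the column with hexane, and divide the product's dilution-corrected peak absorbance times volume by the feed's to obtain your recovery.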